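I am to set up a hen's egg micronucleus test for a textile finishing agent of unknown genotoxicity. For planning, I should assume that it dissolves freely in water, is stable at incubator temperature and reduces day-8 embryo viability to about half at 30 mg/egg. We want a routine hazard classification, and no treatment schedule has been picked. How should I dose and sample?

Survival will determine my highest dose, which gives me pause. A test can overlook damage when its subjects die of amounts too small to cause that damage measurably. In eggs, the warning sign is strong toxicity under 1 mg/egg with no rise in micronuclei, and the response is a single day-9 retest at newly established doses.

But my limit is around thirty times that mark. This is an ordinary toxicity-limited test, for which day 8 remains the default.

I'll apply the agent once to the inner shell membrane on day 8, using at least three doses and keeping viability at 40% or better. With solvent and positive controls alongside, I'll take blood on day 11, score 1,000 erythrocytes in each of six viable eggs per group, and classify by the usual criteria.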